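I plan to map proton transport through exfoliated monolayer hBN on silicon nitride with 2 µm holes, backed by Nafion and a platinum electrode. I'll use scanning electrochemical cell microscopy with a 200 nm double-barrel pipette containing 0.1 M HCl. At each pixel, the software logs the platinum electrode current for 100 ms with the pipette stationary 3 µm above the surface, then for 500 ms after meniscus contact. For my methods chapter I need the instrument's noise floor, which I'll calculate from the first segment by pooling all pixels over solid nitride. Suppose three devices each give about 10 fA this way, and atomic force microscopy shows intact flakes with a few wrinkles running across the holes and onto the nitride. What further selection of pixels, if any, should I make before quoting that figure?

During the segment you're using, the pipette is 3 µm above the sample and the meniscus touches nothing. Current can flow between the two barrels, but there is no ionic path from them to the platinum. What you record at that electrode is therefore the amplifier, the wiring, the attached device and whatever they pick up from the room.

Now consider the wrinkles. Solid nitride is normally treated as a blank because it blocks protons, and a wrinkle running out from a hole could undermine that by carrying liquid or protons sideways to the Nafion. If you were using the 500 ms after contact, I'd take that seriously, since some supposedly blank pixels might contain real transport. But a wrinkle can only carry current from the pipette once the droplet reaches it, and wrinkles in a monolayer should stand nanometres high, nowhere near your gap. Removing those pixels would discard good measurements.

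Could anything carry over from the previous landing? The charging transient should decay quickly once the meniscus breaks, and any acid left on the surface is no longer connected to the pipette electrodes. Restricting yourself to nitride already keeps you away from most of the strongly conducting sites. The pipette is also stationary, so you aren't generating current by changing its capacitance to the sample during the reading. Pooling could fold slow drift into the spread, but that would make the estimate conservative, and getting about 10 fA on three separate devices argues against one bad contact or unusual flake setting the value.

Contact can add capacitance and noise of its own, so the smallest transport current you can detect may be somewhat higher. You're asking for the instrument's noise floor, though, and the segment before contact is an appropriate place to measure it.

I'm confident you need no further selection. Pool the nitride pixels as planned and quote about 10 fA as the noise floor measured with the pipette out of contact.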